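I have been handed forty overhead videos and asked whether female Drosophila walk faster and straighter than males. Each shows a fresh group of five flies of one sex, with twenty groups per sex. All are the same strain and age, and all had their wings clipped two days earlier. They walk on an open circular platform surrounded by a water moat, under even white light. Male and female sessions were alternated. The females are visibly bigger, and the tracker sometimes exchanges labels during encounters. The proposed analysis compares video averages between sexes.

Before accepting that plan, I want to know whether the shared apparatus could cramp the bigger sex. That is a concern in shallow covered chambers, where people lower the lid to stop flies overlapping. At 2 mm, flies can still walk, but their paths become less straight and female locomotion changes more than male locomotion, probably because of body size. In such a chamber I would ask for 3 mm, and I would want a pilot at two heights before accepting anything else.

These flies are on an open platform, however. The moat and clipped wings keep them in place, and there is no ceiling for either sex to touch. I have no headroom to adjust and no reason to request a height pilot. The proposed comparison can go ahead.

First, I will confirm that all five flies stay on the platform throughout each scored period, since the number of encounters affects turning.

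Second, I will calculate speed and straightness with the same definitions throughout and average each over the flies in a video. That leaves twenty independent observations per sex.

Third, I will correct identities by hand in a few videos of each sex and compare the averages before and after. I expect little change, because a swap only exchanges two members of the same group. If that holds, the remaining videos can stay as they are.

Fourth, I will plot occupancy against distance from the rim and report edge and centre alongside the overall values, so that a local difference stays visible.

Finally, I will compare the sexes with Welch's t-test for each metric and give the differences with confidence intervals. If they differ, I will report a sex difference in the walking of wing-clipped flies of this strain in this assay.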